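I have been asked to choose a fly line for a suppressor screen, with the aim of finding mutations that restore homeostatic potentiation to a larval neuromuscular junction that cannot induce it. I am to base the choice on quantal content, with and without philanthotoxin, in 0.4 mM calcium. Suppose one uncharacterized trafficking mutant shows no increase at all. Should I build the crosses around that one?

Flat quantal content arises when potentiation is never induced, but also when it is induced and cannot be expressed in the recording saline. Pi3K68D mutants are the second kind, and compensate fully in 1.5 mM calcium. With a line like that, I would be screening to repair induction that already works.

Before crossing anything, I will record mutant and control, treated and untreated, at 0.4 and 1.5 mM, keeping magnesium and method fixed. The line stays on my shortlist only if it fails at both while controls compensate.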